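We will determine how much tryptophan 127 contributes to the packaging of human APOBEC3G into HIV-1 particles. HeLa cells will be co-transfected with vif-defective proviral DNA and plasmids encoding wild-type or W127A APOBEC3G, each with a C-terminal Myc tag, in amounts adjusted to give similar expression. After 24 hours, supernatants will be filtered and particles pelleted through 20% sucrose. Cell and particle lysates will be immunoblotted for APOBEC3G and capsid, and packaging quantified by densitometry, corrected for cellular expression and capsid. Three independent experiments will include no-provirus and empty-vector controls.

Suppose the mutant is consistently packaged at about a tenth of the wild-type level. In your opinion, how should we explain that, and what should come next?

Tryptophan 127 lies on an N-terminal domain surface involved in RNA binding and self-association, both linked to recruitment by Gag, so a packaging defect makes sense. The question is whether its size belongs to the substitution alone.

Filtration and the sucrose cushion can let APOBEC3G-containing vesicles through with the virions. Your no-provirus control estimates that background, and equal contamination of both samples would shrink the difference. Adjusting plasmid amounts also deals reasonably with expression, provided the blots are in their linear range.

The Myc tag is harder to dismiss. Having it on both proteins cancels its effect only if it affects them equally. Wild-type protein may bind RNA and assemble well enough to tolerate a small, acidic extension, whereas a mutant relying on weakened residual contacts may not. The tag is on the other domain, making it an unlikely cause of the whole defect, but a further two- or threefold penalty would materially change your answer to how much this residue contributes. None of your controls would detect that.

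I would conclude that W127A impairs packaging, probably through weakened RNA-dependent recruitment, but that tenfold applies only to the tagged protein and may overstate the native defect. Next, compare untagged and tagged versions of both proteins side by side over matched expression levels, using an anti-APOBEC3G antibody whose recognition is unaffected by the mutation or tag. If the untagged mutant recovers substantially, the tag amplified the defect. If it stays near a tenth, proceed to RNA binding, Gag association and infectivity assays.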